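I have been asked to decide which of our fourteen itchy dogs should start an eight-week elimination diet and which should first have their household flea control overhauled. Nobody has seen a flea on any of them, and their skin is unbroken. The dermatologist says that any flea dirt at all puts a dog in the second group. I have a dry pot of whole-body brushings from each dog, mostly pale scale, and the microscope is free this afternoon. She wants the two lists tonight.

My lists depend on catching one or two specks, which microscopy alone often misses. Wet paper finds more of these traces, probably because dissolved blood spreads into a conspicuous halo. I'll remove the hair and halve each sample while it is dry. One half goes on white blotting paper with three drops of water. After ten minutes' drying, I'll tap off the debris and look for reddish halos. I'll scan the other half in liquid paraffin for dark red particles. Either positive means flea control first, and only dogs negative on both go straight to the diet.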